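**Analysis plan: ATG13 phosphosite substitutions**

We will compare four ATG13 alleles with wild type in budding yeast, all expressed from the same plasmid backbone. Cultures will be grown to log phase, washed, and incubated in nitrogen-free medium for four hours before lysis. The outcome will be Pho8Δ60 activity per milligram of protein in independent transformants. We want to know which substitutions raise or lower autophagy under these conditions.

We will use the standard assay. A constitutively active allele can look almost like wild type when cells are fed and dividing, and a marginal result there would call for a hydroxyurea comparison. Our cells will spend four hours without nitrogen, where they barely divide and both hyperactive and defective alleles show up without added arrest.

We will express each activity as a percentage of the starved wild type processed that day, treat transformants as biological replicates, and report means with confidence intervals. Alleles will be classified directly from those comparisons.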